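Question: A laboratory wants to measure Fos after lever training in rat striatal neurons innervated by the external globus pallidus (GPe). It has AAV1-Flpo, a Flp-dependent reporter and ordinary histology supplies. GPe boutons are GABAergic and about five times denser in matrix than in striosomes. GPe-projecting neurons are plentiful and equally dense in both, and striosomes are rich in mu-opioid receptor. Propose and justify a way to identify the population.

Model answer: The connection is reciprocal, so a marker that moves in either direction could reach cells through their inputs or their outputs. Competing explanations of this sort are often ranked by pathway size, which can mislead. They are better separated by an observation that each predicts differently.

Retrograde AAV1 should label the two compartments evenly, whereas transsynaptic AAV1 should favor matrix. Rejecting the vector because GPe-projecting cells are plentiful could overestimate contamination and sacrifice a workable experiment. It appears that recipients can make up most of the labeled cells, although the mechanism is unknown and inconsistent findings across laboratories make local validation necessary.

Inject AAV1-Flpo into GPe at 7 × 10^12 vg/mL, inject the reporter into striatum a week later, and wait more than two weeks. In other rats, obtain the retrograde pattern with 5% FluoroGold and the anterograde pattern by labeling GPe axons. Compare matrix/(matrix + striosome) by animal, using equal adjacent areas. If viral labeling leans strongly toward the terminal pattern, score Fos in those cells as putative GPe recipients.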